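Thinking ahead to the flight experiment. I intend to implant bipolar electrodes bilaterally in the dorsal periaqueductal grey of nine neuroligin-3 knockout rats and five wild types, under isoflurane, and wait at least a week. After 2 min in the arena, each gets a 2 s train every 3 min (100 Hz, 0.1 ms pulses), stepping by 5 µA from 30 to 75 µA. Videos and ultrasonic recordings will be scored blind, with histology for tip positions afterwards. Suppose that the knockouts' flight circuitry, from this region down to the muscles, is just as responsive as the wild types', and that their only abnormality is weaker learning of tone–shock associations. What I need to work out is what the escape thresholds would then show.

Your stimulus drives the flight circuitry directly, so the first escape needs no learned association. Its threshold depends mainly on how much tissue the current recruits and how readily the downstream pathway responds, and you have supposed that responsiveness to be equal.

One concern is that knockouts might bolt after stimulation anywhere in the brain, making their responses uninformative about this region. That would require a general hyperreactivity or seizure tendency, which your premise excludes. Brief pulses at 30–75 µA through bipolar electrodes also act fairly locally. Misplaced tips could shift individual thresholds by several steps, but your histology will identify those, and placement has no reason to follow genotype.

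Learning could also enter through the ascending series. Stimulation here is aversive, so wild types might learn to fear the arena and freeze more, delaying escape. To separate the groups, that would have to shift thresholds by about a 5 µA step or more. However, only the few trains too weak to provoke escape precede the threshold, and weaker tone–shock learning need not mean weaker learning about the arena. I would expect any effect to appear mainly in freezing and calling between later trains.

You should therefore see overlapping escape thresholds, with a similar rise in the proportion escaping as current increases in both genotypes. Scatter should mostly reflect tip position, and the learning deficit alone should neither raise nor lower the knockouts' thresholds appreciably.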